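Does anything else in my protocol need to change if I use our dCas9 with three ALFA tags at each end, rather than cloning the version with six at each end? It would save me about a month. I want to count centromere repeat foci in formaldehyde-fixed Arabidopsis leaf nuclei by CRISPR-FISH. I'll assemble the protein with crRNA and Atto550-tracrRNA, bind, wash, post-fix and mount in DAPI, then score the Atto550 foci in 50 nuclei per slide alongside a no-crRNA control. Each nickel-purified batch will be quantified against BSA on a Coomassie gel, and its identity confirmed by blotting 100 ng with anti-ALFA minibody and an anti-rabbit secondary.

The signal you will count comes from Atto550 on the tracrRNA, carried to the repeats by dCas9 and the crRNA. Nothing in the imaging steps binds ALFA, so halving the number of tags removes no fluorophores. Tag number would matter for brightness if you detected the foci through an anti-ALFA reagent, but yours is used only on the blot.

If you see the expected bright foci, the competing explanations are dye-bearing aggregates or nonspecific sticking to dense chromocentres. Your no-crRNA control addresses those, and there is no particular reason for fewer tags to worsen either. Neighbouring centromeres can merge and lower the count, but that reflects nuclear organization and optical resolution, and would be the same with either protein.

If you see nothing, the likely causes are inactive protein, degraded RNA or fixation that restricts access. None favours the longer construct. Both versions carry additions at the same termini, and the shorter additions are, if anything, less likely to interfere with folding or binding. Purification on nickel relies on the His tag, and quantification by Coomassie does not depend on epitope number. Six fewer ALFA tags remove roughly 10 to 12 kDa from a protein well above 160 kDa, so the same mass contains only about six or seven percent more molecules, which is within the uncertainty of an estimate against BSA. The blot could be somewhat fainter, but 100 ng of purified protein with six high-affinity epitopes should be easy to detect, and you only need it to confirm identity.

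Use the version you already have, with three tags at each end, and save the month. Nothing else in the protocol needs to change.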